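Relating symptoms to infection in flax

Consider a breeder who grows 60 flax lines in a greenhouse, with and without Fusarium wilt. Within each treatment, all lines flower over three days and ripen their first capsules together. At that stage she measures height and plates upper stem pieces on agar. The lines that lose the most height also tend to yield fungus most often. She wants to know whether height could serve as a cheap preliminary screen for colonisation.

An ordinary correlation answers her question. For each line, divide mean inoculated height by mean control height, so that naturally short lines are not counted as diseased. Plot this ratio against the percentage of stem pieces yielding fungus, calculate the correlation, and resample whole lines to obtain a confidence interval. A strong negative relationship supports discarding the most stunted lines and plating the rest to confirm their resistance. A weak one means that all lines still need plating.

More care is required when genotypes mature at different speeds. Slow genotypes can be both more stunted and less colonised, which links the traits even if they map to different loci. Choosing the healthiest-looking plants can then favour fungal spread. In such material, one first estimates the indirect contribution by multiplying the two traits' correlations with development time.

These flax lines flower and ripen together, so timing can contribute very little, and the breeder can read her correlation as it stands. She should repeat the comparison in another season before adopting the screen, because stunting ranks can change with growing conditions.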